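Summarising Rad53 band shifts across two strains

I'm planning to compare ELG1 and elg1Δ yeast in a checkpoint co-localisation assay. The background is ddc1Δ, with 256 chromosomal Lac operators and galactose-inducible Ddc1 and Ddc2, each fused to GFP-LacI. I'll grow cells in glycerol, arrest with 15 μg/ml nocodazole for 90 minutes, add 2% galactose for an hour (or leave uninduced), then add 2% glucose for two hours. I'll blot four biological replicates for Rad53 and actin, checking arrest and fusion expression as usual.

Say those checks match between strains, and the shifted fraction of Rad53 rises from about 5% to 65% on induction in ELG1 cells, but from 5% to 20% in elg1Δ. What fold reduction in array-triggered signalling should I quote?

I first wonder whether the assay's assumptions survive the move from repair-proficient yeast to elg1Δ. It relies on a quiet baseline and an intact operator array. Loss of Elg1 causes spontaneous damage, but both baselines are 5%, so that isn't distorting the comparison. It also raises recombination, and a shorter array would signal less. However, contraction would have to affect much of the population, which is unlikely during brief growth unless the founding clone already carried it. Independent isolates or a Southern blot would cover that.

Could the dependence on Elg1 arise because tagged Ddc1 is the only copy? The fusion would have to be selectively inadequate in the mutant. It supports a strong response in ELG1 cells, is equally expressed in both strains, and is recruited through LacI, bypassing normal clamp loading. I see little reason to blame missing native Ddc1.

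Subtracting the baselines gives rises of 60 and 15 percentage points, so I would quote about a fourfold reduction, or 75%, in the induced Rad53 shift. I would name that readout explicitly, since the shifted fraction need not scale linearly with upstream kinase activity.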